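**A four-residue boundary shift leaves a yeast dynein fusion in its weak-binding state**

When a domain is displayed on a coiled-coil scaffold, the junction can decide which state you study. The stalk and microtubule-binding domain of budding yeast dynein (Dyn1) behave this way when fused to seryl-tRNA synthetase (SRS), because the alignment of the stalk helices, or register, controls binding. Dyn1 3019–3309 has the 85:82 register associated with strong binding. Dyn1 3015–3309, only four residues longer, has the weak 89:82 register, although it has also been labeled 85:82. Go by the residue boundaries rather than the name.

This matters when you test binding partners. The 3015–3309 fusion binds microtubules about ninefold more weakly than a graft of the microtubule-binding domain alone onto SRS's own coiled coil. It also recruits less of the partner She1, even at equal microtubule occupancy. The interaction remains visible by fluorescence microscopy with purified proteins, but a two-hybrid assay misses it while detecting it with the graft. A negative result with this fusion therefore does not exclude binding.

The graft likely favors the strong-binding conformation, which She1 prefers, although replacing the stalk may also change folding or access to the domain. Whether its advantage extends to other partners isn't established.

To make the graft, join Dyn1 3097–3220 directly between 23 residues of SRS's outgoing helix and 29 residues of its return helix, keeping SRS's globular body. As a two-hybrid bait, it can activate the histidine reporter by itself, and selection with 5 mM 3-aminotriazole is a workable way to limit that background.

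If you need the native stalk, use 3019–3309 with a disulfide cross-link between K3077C and A3250C. The correct boundary alone gives only a partial gain. Cross-linking gives full strong binding, roughly doubling the force needed to detach the fusion from microtubules. For this construct, leave out reducing agents such as DTT and beta-mercaptoethanol, which break the bond. How it compares with the graft in affinity or partner binding isn't established.

To see whether an existing fusion under-reports another partner, titrate it beside the graft at a fixed partner concentration and compare recruitment by microscopy at equal amounts of microtubule-bound fusion. Use taxol-stabilized microtubules that the partner cannot bind alone. For a partner that needs tubulin's tails, as She1 does, removing them with fresh subtilisin (1–2 mg/ml, 60–75 minutes, 37 °C) works.

By default, use the 3097–3220 graft for a strong-binding yeast domain, or cross-linked 3019–3309 when the stalk matters. Reserve 3015–3309 for a weak-binding comparison.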